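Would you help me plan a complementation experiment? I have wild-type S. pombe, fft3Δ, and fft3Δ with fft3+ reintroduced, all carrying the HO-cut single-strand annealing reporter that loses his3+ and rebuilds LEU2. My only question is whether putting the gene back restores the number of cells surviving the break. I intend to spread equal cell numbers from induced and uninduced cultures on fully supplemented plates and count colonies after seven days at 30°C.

Your colony counts will answer that. This reporter becomes misleading in fft3Δ when growth on selective replicas is used to assign a repair pathway, because colonies with the annealing product can score negative for both markers and be mistaken for end joining. You are counting survivors on fully supplemented medium, where a colony counts whatever its marker phenotype. You therefore have no need to sequence junctions.

Grow several independent cultures of each strain and split each into induced and uninduced portions. Count the cells, plate dilutions that give well-separated colonies, and incubate all plates for the same seven days.

For each culture, divide colonies per cell plated after induction by colonies per cell plated without induction. This accounts for differences in baseline plating efficiency. Show the individual ratios along with each strain's mean and uncertainty.

Expect the deletion to survive less well than wild type, and describe the result as survival after break induction. Go ahead as planned, judging rescue by how far the reintroduced gene brings that ratio back toward the wild-type value.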